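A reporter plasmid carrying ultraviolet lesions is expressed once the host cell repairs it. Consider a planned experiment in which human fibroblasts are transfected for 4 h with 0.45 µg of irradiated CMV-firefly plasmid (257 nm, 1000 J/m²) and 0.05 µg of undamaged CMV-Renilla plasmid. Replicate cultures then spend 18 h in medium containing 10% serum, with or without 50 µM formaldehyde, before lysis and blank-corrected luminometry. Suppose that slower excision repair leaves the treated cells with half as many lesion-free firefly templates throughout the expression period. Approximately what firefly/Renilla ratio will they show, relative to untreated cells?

Let's follow a fibroblast through the experiment. For four hours it takes up complexes carrying both plasmids. It hasn't met formaldehyde yet, so uptake is comparable between our groups, and its own genome has never been irradiated. As plasmids reach the nucleus, Renilla can be transcribed straight away, while polymerase stalls on firefly templates until the blocking lesions are removed.

Now we change the medium. Some formaldehyde binds serum components, and some enters the cell within minutes, where glutathione captures it and ADH5 begins its conversion to formate. At 50 µM we expect some adducts and DNA–protein crosslinks, but a fairly mild stress that declines over the following hours. Our cell should still be making protein when we lyse it.

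Could that stress lower transcription or translation and masquerade as poor repair? Both reporters use the CMV promoter and the same ribosomes in the same cells. If general expression fell by, say, 20%, firefly would drop to 0.4 of control and Renilla to 0.8, leaving us with 0.5. To mislead us, formaldehyde would have to act selectively on one reporter. The firefly coding sequence is longer, but at this dose crosslinks should be far too sparse to hit an appreciable fraction of either short gene, and we have little reason to expect substantial selective enzyme inactivation.

We might also wonder whether treated cells catch up during the 18 hours, since luminescence reflects protein accumulated over time. Here, though, they have half as many usable templates throughout, so they make firefly at about half the relative rate at every moment. Any head start during transfection should be small, because delivery, repair and expression all take time.

We therefore expect a firefly/Renilla ratio of about 0.5 relative to untreated cells, reflecting the slower repair.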